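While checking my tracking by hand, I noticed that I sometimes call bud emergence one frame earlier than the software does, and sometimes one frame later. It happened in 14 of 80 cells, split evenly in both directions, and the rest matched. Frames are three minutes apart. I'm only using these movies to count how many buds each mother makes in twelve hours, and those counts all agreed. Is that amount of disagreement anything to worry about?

No, that's nothing to worry about. A bud emerges gradually, so the first frame in which it counts as visible is a judgement call for both you and the software. You matched exactly in 66 of 80 cells and were within three minutes in the rest, and the even split gives no sign that either of you is consistently early or late.

More importantly, the bud counts all agreed, and those are what you're measuring. A shift of one frame could only change a count if a bud appeared right at the start or end of the twelve hours. Note the result of the check for your methods, keep the current settings and carry on counting.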